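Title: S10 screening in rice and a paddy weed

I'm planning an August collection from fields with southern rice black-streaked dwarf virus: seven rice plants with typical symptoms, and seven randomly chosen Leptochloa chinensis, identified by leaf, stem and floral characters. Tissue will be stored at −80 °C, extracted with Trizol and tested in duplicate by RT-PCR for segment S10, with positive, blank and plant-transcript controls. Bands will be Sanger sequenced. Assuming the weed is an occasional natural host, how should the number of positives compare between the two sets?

The two sets are sampled differently. Rice is chosen for symptoms, which strongly enriches for infection, whereas the weeds are drawn at random from a population that is only occasionally infected.

A wrong conclusion with satisfactory controls could begin at collection, because neither a viral sequence nor a general plant-transcript control verifies the host species. A similar grass might be mistaken for Leptochloa chinensis, and even one mistake would matter if that plant were the only positive. However, confusion is mainly a problem with seedlings. In August, with floral characters examined, its slender panicle branches and small, several-flowered spikelets readily distinguish it from rice and Echinochloa. Misidentification is unlikely to change the counts.

The controls also cannot reveal that sampling simply missed the infected weeds. At an illustrative prevalence of 10%, seven plants would all be negative about 48% of the time, and at 20%, about 21% of the time. This is a substantial chance, but it preserves the expected ranking and misleads only if zero positives is taken to exclude the weed as a host.

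Rice should therefore give many more positives, probably six or seven of seven, against roughly zero to two of seven weeds. A sequence-confirmed weed positive would support natural infection, while none would remain compatible with occasional hosting. Because only the rice was selected for symptoms, the gap does not measure the relative susceptibility of the two species.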